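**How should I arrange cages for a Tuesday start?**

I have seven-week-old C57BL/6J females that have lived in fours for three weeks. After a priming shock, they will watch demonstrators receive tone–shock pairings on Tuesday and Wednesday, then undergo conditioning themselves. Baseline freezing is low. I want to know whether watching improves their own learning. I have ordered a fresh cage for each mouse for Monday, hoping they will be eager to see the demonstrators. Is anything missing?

Change that order to one cage per existing group. Brief isolation can raise social motivation, but in C57BL/6J observers, beginning it even 24 hours before observation weakens later fear acquisition. The loss appears chiefly during their own conditioning, which is exactly what you want to measure.

On Monday, move each foursome together into its clean cage. After Tuesday's session, return every observer to those same companions, away from the demonstrators. On Wednesday, hold her alone for only about 15 minutes after observation, then give five tone-only trials and five pairings. Read direct acquisition from trials 7–10, calculating 100 × seconds immobile ÷ 28 for each preshock window.

Compare against mice with identical housing and priming whose demonstrators receive only tones, and include an unpaired group. By the last trial, grouped observers may freeze roughly twice as much as naive mice, though isolation would not necessarily remove that entire advantage.

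The housing evidence is slim, and isolation might affect conditioning generally. To find out, run observers and controls under both housing conditions and test the interaction.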